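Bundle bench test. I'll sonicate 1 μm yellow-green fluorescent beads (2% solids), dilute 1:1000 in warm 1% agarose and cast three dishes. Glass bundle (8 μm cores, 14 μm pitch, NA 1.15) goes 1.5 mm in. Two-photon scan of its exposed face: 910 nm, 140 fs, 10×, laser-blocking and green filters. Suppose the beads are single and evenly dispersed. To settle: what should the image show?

Let's count beads first. At 2% solids we have roughly 4 × 10¹⁰ per mL, so dilution leaves about one per 30,000 μm³. Each core has a 50 μm² face, and two-photon excitation fades quickly as the light spreads beyond it. Taking a rough useful depth of 10–30 μm, we expect a bead in range of a few percent of cores.

Now suppose we saw convincing spots in all three dishes and were wrong. What could the dishes share? The bundle and optics could carry fluorescent dirt or glowing defects, and green emission from those would pass our filters. But they would have to rival very bright beads in scattered individual cores. Glass background should be weak and similar across cores, and reflected laser light is blocked. Fixed defects would also light the same cores in every dish, so this is unlikely to fool us. Moving the tip sideways, or imaging plain agarose, would confirm that cheaply and expose any beads stuck to the face.

Could we misread spot size? Each core scrambles position within its own aperture, so the image reports which core sees a bead. It cannot show the bead's 1 μm outline.

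We should therefore see scattered bright, core-sized spots on a mostly dark 14 μm lattice, with roughly a few percent of cores lit. Most will be single cores, with occasional dimmer adjacent pairs where their fields overlap. Brightness will vary with bead distance and offset, and the pattern will change between dishes, as expected for beads near the tip.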